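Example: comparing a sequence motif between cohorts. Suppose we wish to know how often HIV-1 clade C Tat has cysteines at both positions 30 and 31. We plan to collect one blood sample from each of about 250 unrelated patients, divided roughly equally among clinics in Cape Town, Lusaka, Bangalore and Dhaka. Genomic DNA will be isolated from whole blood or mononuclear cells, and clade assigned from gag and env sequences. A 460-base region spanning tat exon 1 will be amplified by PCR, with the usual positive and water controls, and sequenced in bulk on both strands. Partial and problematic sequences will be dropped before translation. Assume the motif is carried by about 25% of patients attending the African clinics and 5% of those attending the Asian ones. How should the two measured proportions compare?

Let's put the expected numbers on the board first. With about 125 patients per region, we would have roughly 31 carriers in Africa and 6 in Asia. Any artefact has to compete with that gap of 25 people.

We should take carryover seriously, because the template is scarce. A microgram of DNA represents about 150,000 cells and holds perhaps tens to hundreds of proviruses, fewer in some patients, while a finished PCR holds billions of copies. A trace could therefore take over a weak sample. But how often would that have to happen? To lift 5% to 25%, about a fifth of the Asian samples would need replacing with motif-positive sequence. Contamination on that scale would very probably appear in the water controls, and as clusters of identical sequences where unrelated patients should differ at many of the 460 positions. One or two unnoticed events would move a proportion by only a point or two.

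Next we consider what bulk sequencing and filtering lose. Variants below roughly 20% of a patient's amplified sequences will be missed, so we are scoring the dominant form, which suits a comparison between patients. Dropping poor reads would bias us only if failure tracked the motif strongly. Cysteine versus serine is a single-base change inside the amplicon, with no reason to affect amplification or read quality. Losing even a fifth of the samples would mainly cost precision: with 100 per region, the standard error of the difference is about five points, against a gap of twenty.

We should therefore measure close to 25% in the African clinics and 5% in the Asian ones, roughly a fivefold difference. Sampling could plausibly give about 17–33% and 1–9% respectively, so the exact ratio will be loose, but the African excess should be clear.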